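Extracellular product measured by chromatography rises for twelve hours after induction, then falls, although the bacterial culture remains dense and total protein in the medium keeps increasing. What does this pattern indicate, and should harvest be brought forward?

The pattern most likely means that cells are becoming leaky or lysing, and that product is now being lost faster than it is made. Optical density can stay high while viability falls, and the rising total protein fits release of cell contents. Harvest at 10 to 12 hours for now, but check that the loss is real before making that permanent.

There are three explanations worth separating:

- Released proteases are degrading the product, which is the likeliest. The intact band should fade along with the peak, sometimes with fragments appearing. Harvest earlier, chill promptly, and try 25 to 30 °C after induction or less inducer.
- Product is being lost during sample preparation. Accumulating host protein and DNA can drag it down, especially if samples are acidified before injection. The band stays strong in untreated medium and appears in the preparation pellet. Change the preparation, since an early harvest could sacrifice real yield.
- Product is aggregating, binding to debris or being chemically modified. Look for it in the cell pellet or in growing neighboring peaks. Earlier harvest and tighter pH and oxygen control usually help.

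The quickest test is to run equal culture equivalents of the 12-hour and late samples on one gel, including untreated supernatant, prepared sample and both pellets, beside a purified standard. Use a Western blot if host bands crowd the product. Also spike purified product into late cell-free medium and assay it immediately and after four hours at culture temperature, with and without protease inhibitors. Immediate loss points to the preparation, while gradual loss that inhibitors prevent indicates proteolysis.

On the next run, sample every two hours from 8 to 18 hours, and follow viable counts or extracellular DNA. Compare total product, meaning titer times volume, because feeding can dilute it. If degradation starts too early to harvest around, check for overfeeding or oxygen limitation, then consider a host lacking OmpT or DegP.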